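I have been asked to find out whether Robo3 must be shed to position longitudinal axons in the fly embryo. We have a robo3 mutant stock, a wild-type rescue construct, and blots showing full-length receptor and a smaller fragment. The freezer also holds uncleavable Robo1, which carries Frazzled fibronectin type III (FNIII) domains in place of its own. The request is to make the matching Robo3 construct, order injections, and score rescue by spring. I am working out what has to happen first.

I need to map the cut in Robo3 itself before designing anything. In cultured cells, the Frazzled swap leaves Robo3 cleavage unchanged and eliminates detectable binding to RPTP69d, which raises its surface level. Failed rescue could then reflect too little surface receptor, and I would wrongly blame shedding. That evidence covers one chimera and does not establish its behavior in flies.

I will tag each end differently, blot lysates and medium, and size deglycosylated fragments against truncation standards. Around the mapped site I will make several small deletions or substitutions, sparing the FNIII domains where possible. Changes near the membrane might also disturb RPTP69d binding.

At expression matching wild type, each candidate must pass three checks:

1. Its cleaved fraction, fragment/(fragment + full-length) using the cytoplasmic tag, must fall clearly, along with ectodomain in the medium.
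2. It must co-immunoprecipitate RPTP69d and Slit.
3. RPTP69d must still raise its surface-to-total ratio normally.

Only passing candidates get injected, and I will recheck cleavage in neural tissue. If none passes, I cannot attribute a rescue defect to shedding alone.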